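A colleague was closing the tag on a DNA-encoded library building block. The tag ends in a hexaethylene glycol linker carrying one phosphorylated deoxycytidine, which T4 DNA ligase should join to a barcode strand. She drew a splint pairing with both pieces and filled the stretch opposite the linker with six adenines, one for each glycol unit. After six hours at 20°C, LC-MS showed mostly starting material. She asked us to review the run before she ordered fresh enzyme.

Replace the six adenines with two thymidines. Unpaired splint bases must either fit within the linker's reach or loop out, and counting glycol units does not measure that reach. The linker typically spans 0.79 times its extended length of 24.5 Å, or about 19 Å. Two stacked bases span about the same distance, whereas six span about 29 Å. Adenines tend to stay stacked, so they probably hold the junction too far away, while surplus thymidines can bend aside. Even at a length of six, changing to thymidine should give tens of times more product. Fresh enzyme would leave the geometry unchanged.

She should repeat the reaction with 3.3 µM tag, 4 µM ligase, 1.25 equivalents each of splint and barcode, and no more than 33 µM ATP. At several times, she should measure starting material, product and adenylated intermediate. Persistent starting material points to the spacer, whereas accumulating adenylate calls for less ATP, a pairing check or more time.

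The looping explanation is inferred from yields and geometry, so she should run her old splint alongside the new one.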